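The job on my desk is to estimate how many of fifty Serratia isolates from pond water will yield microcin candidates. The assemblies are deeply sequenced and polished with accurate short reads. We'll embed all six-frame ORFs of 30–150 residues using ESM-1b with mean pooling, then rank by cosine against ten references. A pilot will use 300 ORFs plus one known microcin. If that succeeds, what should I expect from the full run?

Frameshift errors wrecking short genes would be most people's first thought, but the polishing makes that unlikely.

I'm more uneasy about carrying a score that neglects magnitude from a small collection to a large one. If magnitude is informative, some irrelevant items will look like matches without it. A small collection may contain none of them, while a large one can hold enough to fill every leading position.

Our pilot has 300 competitors, and each genome will have tens of thousands. So the pilot could look perfect while the full run misses real microcins with all ten references. Discarded length is the probable culprit, though that remains untested. I can't predict the number of positive isolates, but I'd expect any such failure to make it too low, and we might wrongly call microcins rare in this pond.

I'll change the ranking to Manhattan distance on the raw averaged vectors. Euclidean would also serve, provided nothing normalizes them first. Since other labs have had mixed outcomes, I need to see how this behaves for us. I'll enlarge the pilot to a whole genome, remove self-matches, and ask whether the known microcin reaches the top five, with cosine run alongside. Only a pipeline that passes goes on to the fifty isolates, and no empty cosine shortlist gets counted as a negative.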